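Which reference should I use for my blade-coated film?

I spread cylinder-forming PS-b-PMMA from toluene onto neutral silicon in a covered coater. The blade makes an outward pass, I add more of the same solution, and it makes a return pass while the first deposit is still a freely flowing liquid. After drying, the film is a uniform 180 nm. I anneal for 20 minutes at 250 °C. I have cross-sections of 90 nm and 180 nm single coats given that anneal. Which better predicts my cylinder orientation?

The deciding detail is that your first deposit is still flowing when the blade returns. Both additions become one body of solution and dry together, so the 180 nm reference is the one to use.

Pass count becomes important when a coat dries and then survives the next pass. That leaves a weak buried boundary, even between identical polymers. On heating, each layer apparently forms domains before chains can mix across the boundary, and the orientation chosen at that stage can persist through a long anneal. For a stack of two dried 90 nm coats, you would start from the thinner reference and ask how the layers join.

Your process never puts solution on a solid first layer, so there are no separate layers to order. Treat the sample as an ordinary 180 nm film. Check that the reference shares your polymer batch and surface treatment and dried at a similar rate, then confirm the prediction with your normal cross-sectional imaging. The return pass calls for no extra controls.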